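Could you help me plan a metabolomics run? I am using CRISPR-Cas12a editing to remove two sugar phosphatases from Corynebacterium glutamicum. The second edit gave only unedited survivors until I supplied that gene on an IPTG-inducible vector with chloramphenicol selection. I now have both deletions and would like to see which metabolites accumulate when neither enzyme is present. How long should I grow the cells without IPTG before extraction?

An editing screen shows which cells you recovered, so it can miss a viable mutant. Try removing the vector first, because leaky phosphatase expression could erase the accumulation and chloramphenicol can disturb metabolism.

Passage independent cultures for several days without chloramphenicol or IPTG. Keep the earliest drug-sensitive clones and confirm deletions and vector loss by PCR. Sequence the parent, intermediate and cured genomes, then test extra mutations by restoring each affected gene and separately disrupting it in the parent. Extract without either additive, alongside vector-free controls. Reserve depletion for a mutant that cannot be cured, is very sick or needs suppressors.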